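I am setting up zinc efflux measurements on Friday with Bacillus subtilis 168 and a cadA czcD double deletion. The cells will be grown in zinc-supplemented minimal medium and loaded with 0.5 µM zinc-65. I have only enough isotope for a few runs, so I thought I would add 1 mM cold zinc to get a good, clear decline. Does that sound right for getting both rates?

Spend a growth plate before spending isotope, and find each strain's zinc IC50. Your mutant may tolerate far less than 1 mM. An overwhelming chase can inhibit cells and dilute their label, so ten times more zinc may give around 40% less apparent efflux.

Try about a tenth of each IC50, if that still greatly exceeds the tracer, plus a higher dose, no chase, and 100 µM EDTA. The chelator limits uptake without loading the cells. With cold zinc at U and tracer at L, uptake persists at (Km + L)/(Km + L + U) of its original rate, Km being the uptake constant, so expect net efflux.

Use nonradioactive parallels for ICP-MS before and after chasing. If zinc content shoots up and counts fall more slowly, choose the lower dose, without concluding that total export decreased.

Fit C(t) = C0 × exp(−kt). Report k × C0, k and label retained, confirming that C0 matches the load.

Evidence for the slowdown is slim, and your wild type may show none. The two doses will tell you.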